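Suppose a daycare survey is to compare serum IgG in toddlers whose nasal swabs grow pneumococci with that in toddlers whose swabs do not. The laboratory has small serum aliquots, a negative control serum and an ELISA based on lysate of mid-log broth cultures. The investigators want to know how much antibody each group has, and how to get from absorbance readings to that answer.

A well develops color when antibody binds an antigen on its surface. The reading therefore depends on both the serum and the coating, and even abundant antibody gives little signal if its target is scarce.

A lysate is a mixture whose proportions depend on how the bacteria were grown. Fixing total protein fixes the sum while leaving each antigen free to vary. It follows that one serum can read differently on two equally concentrated lysates.

This happens in colonized mice and adult carriers. Their sera generally react weakly with mid-log broth lysate and more strongly with biofilm lysate, as long as the coating strain forms good biofilms. A likely explanation is that biofilm growth in the nose induces antibodies to proteins that broth cells underrepresent. The pattern is not established in children, so the survey should begin by holding the sera constant and varying the coating.

1. Confirm good biofilm formation with crystal violet, or include a strong former such as TIGR4.
2. In a 100 mm polystyrene dish, grow culture diluted 1:100 in Todd-Hewitt broth with yeast extract for 24 hours at 37°C with 5% CO₂.
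3. Wash the adherent growth twice, transfer it in 1 mL PBS and pellet it. Take separate broth cells at an optical density of 0.3–0.5.
4. Apply identical detergent lysis, measure protein, and coat each lysate separately at 2 µg/mL in PBS overnight at 4°C.
5. Titrate a few sera from each group of toddlers on both, alongside the negative control. The control reveals whether a brighter well merely reflects higher background.

If biofilm lysate lifts the signal relative to that control, or alters the gap between the groups, coating choice matters in this assay. In that event, run the whole survey on both lysates.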